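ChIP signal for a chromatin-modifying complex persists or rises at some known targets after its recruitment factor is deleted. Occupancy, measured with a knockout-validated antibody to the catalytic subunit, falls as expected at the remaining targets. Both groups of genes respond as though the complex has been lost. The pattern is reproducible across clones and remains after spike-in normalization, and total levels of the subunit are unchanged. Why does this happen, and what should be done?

The likeliest explanation is that the catalytic subunit also belongs to another complex, which is recruited independently. HDAC1, for example, is shared by SIN3, NuRD and CoREST. Knockout validation, replicates and spike-in show that the protein's signal is real, but not which assembly it is in. Two complexes can occupy the same site, even a known target. Your complex may therefore have left both groups of genes, as their expression suggests, while another retains or gains the subunit at some.

Test this by ChIP-qPCR in control and deleted cells for a subunit unique to your complex and one unique to each candidate alternative, using several sites from each group. Tag yours endogenously if its antibodies are poor. Loss of your specific subunit everywhere, with another complex present at the persistent sites, supports this explanation. So does a parallel gain of the catalytic subunit at sites bound only by the other complex. Depleting that complex should then remove the remaining signal. Genome-wide, analyze targets with and without the other complex separately, since pooling can cancel opposing changes.

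If your specific subunit stays too, the complex is probably held by a paralog or another contact but needs the deleted factor to work. Measure the relevant histone mark, check assembly by co-IP, and deplete the candidate recruiter.

If the persistent sites are highly transcribed or have become more open, consider nonspecific ChIP enrichment, which spike-in won't correct. Check them with IgG and an independent method such as CUT&RUN.

Should the results remain ambiguous, degrade the recruiter acutely and sample over a few hours to separate direct loss from later compensation. Meanwhile, report the signal as occupancy of the subunit, and base claims about the complex on its unique members.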